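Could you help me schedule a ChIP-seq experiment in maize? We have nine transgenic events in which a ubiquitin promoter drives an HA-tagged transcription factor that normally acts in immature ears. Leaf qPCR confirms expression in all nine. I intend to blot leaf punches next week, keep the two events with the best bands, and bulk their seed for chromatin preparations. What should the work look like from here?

Choose your events from blots of immature ears, since the whole ChIP experiment rests on that choice. A constitutively transcribed factor can be degraded in leaves yet accumulate where its native gene is active, so leaf punches could eliminate your best material.

1. Find the ear stage with the highest native expression, and grow spare transgene-positive siblings for dissection.
2. Pilot ears beside leaves, with matching nontransgenic tissues and transfected protoplasts as a detection control. Evidence for this tissue effect is thin, so let the pilot decide. Leaves are acceptable if they give reliable bands.
3. If transcript comes without protein, treat living leaf protoplasts from that event with 50 µM MG132 or DMSO alone. Extract at zero, two and four hours. A band seen only with MG132 suggests proteasomal turnover.
4. Compare all nine events at one stage in the tissue that worked.
5. Check activity by mutant complementation or against an untagged construct, because tags can impair function.

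Then bulk seed, allowing enough plants to collect chromatin from the validated tissue and stage.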